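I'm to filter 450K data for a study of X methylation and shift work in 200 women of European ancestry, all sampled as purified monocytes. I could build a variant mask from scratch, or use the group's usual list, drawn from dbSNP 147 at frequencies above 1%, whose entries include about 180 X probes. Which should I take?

Shifting blood cell proportions would be the usual worry, but purified monocytes largely dispose of that. What makes me pause is trusting a ready-made list for a single chromosome. If its makers passed over that chromosome, the filter would run happily and leave the bad probes in place. That happens with the Chen 2013 polymorphic list, which has nothing on X or Y despite a cross-reactive companion covering both. Genotype effects can then be mistaken for methylation.

For that to happen here, X entries would have to be missing. Ours has about 180, and that is an actual chromosome count, with no scaling from an array-wide rate. It fits the 150–180 expected of a recent annotation at this threshold, and our donors' ancestry is well represented in variant databases.

A homemade mask would repeat existing work. I'll apply the usual list and report its reference version, threshold and removals.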